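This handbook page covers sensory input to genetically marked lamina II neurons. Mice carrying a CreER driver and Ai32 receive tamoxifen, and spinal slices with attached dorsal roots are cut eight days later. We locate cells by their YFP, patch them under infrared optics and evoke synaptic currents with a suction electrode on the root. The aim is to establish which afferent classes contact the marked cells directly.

Record on day eight as scheduled. A wait of about three weeks after tamoxifen matters when light must fire the cells, because early photocurrents are too small. Here the electrode fires the afferents, and Ai32 only supplies a label.

1. Choose clearly fluorescent cells, since identification is all you need from the allele.
2. Raise the root stimulus gradually, because threshold and conduction velocity distinguish afferent classes.
3. Apply the usual trains, at 20 Hz for Aβ, 2 Hz for Aδ and 1 Hz for C fibres. An absence of failures, with stable latency for A fibres, supports direct input.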